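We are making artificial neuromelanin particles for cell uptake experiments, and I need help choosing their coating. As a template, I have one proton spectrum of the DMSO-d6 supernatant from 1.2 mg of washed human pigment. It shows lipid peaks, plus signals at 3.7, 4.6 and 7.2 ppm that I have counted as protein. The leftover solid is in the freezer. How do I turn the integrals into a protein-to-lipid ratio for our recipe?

Hold off on the recipe, because those three signals can wash out, and you could end up copying loosely associated material. With only about 5% of the pigment dissolving, traces look like major ingredients.

Give your frozen solid two or three further extractions in fresh DMSO-d6, each stirred very slowly for 48 hours. Record matching water-suppressed spectra of roughly 8,000 scans, then add DOSY. Shortlist components that persist and diffuse no faster than dolichol's 5.1 ppm signal. Their integrals describe only the soluble fraction, so measure whole-pigment protein independently.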